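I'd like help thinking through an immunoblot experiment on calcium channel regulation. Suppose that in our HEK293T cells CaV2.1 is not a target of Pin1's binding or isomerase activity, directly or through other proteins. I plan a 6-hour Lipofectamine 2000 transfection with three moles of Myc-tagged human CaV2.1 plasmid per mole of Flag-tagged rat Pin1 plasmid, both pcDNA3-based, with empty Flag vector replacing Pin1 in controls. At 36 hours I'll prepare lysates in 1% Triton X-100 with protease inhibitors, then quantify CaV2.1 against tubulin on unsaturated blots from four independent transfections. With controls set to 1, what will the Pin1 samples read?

Let's draw the path from plasmid to band. We have ruled out Pin1 acting on the channel, so any difference must come from how much channel the cells make or how we recover it.

The first candidate is competition for expression machinery. Our control contains the same backbone and CMV promoter, so promoter load is matched, but only the Pin1 plasmid makes a substantial protein. Could that divert enough resources to lower CaV2.1? Pin1 is a small, soluble protein of about 18 kDa, encoded by only a quarter of the plasmid molecules, and it does not compete for the membrane insertion and folding machinery the channel needs. We might roughly allow a loss of up to 10 to 20 percent, but a halving would be surprising.

Pin1 also regulates transcription factors, so it could nudge CMV output. That promoter is already strongly driven in HEK293T cells, which have their own Pin1, and we have little reason to expect a large shift from adding more.

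Finally, Triton may leave some channel in the pellet. That changes our ratio only if the extracted fraction differs between conditions, and with Pin1 not acting on the channel, the loss should cancel.

So we expect the Pin1 samples to read about 1, perhaps slightly below, within ordinary blot scatter. A large, reproducible decrease would make us question the starting assumption and check channel mRNA to separate production from turnover.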